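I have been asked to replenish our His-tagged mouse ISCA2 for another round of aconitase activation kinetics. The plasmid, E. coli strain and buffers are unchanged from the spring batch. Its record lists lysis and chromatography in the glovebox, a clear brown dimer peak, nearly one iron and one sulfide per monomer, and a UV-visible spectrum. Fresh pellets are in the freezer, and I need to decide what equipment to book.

Is there any reason to change the routine? Anaerobic purification becomes a liability when the protein will not stay soluble through it. His-tagged mouse ISCA1 can behave that way while keeping a transferable [2Fe–2S] cluster in air. With that protein or an untested carrier, I would split a pellet between atmospheres and compare spectra before yields, because air can alter a cluster without removing it.

But I have ISCA2, and this exact construct already comes through our glovebox soluble and almost fully loaded in these buffers. There is no loss for an aerobic prep to rescue. I will book the box and purify as usual.

Results with these carriers vary from lab to lab, so I will still make the ordinary checks on my batch. I will measure iron and sulfide, compare the spectrum with the spring trace, and freeze and thaw one aliquot before storing the rest.

The kinetics will also run anaerobically. I will provide at least four irons per apo-aconitase, with DTT to supply the electrons for building its [4Fe–4S] cluster.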